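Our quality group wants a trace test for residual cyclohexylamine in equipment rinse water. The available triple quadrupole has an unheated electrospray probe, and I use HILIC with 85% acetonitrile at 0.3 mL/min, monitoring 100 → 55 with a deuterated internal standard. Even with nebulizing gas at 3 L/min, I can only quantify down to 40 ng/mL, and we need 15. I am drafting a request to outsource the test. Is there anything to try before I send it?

Declaring the instrument too insensitive could be a mistake, because you may be selecting only a sliver of the analyte's ions. An unheated spray rich in acetonitrile can deliver amines mainly as [M+ACN+H]⁺, which for you is m/z 141. Your generous gas setting and flow would both encourage that.

Give it a day. With the column connected, scan a standard at nebulizer settings from 1 to 3 L/min, then repeat at 0.1 mL/min. Plot the heights of 100 and 141 separately, since their sum hides any exchange between them. Next, turn up the drying gas and desolvation line temperature.

Should 141 remain the larger ion, fragment it directly. Look for skeletal products such as 83 and 55, which are more selective than the return to 100. Move the internal standard's precursor up by 41 too, hold the source conditions constant, and build an area-ratio curve extending below 15 ng/mL.

Little is known about how widely this gain transfers between compounds. Spike replicate rinses at 15 ng/mL and try both precursors. If either achieves accuracy within ±20% and a CV of at most 20%, sensitivity is no reason to outsource.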